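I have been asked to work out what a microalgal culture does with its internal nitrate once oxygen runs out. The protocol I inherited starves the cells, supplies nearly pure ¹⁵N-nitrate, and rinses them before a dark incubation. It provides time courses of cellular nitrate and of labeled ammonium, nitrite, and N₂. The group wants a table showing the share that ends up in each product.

My first concern is what the cells contain when the clock starts. Rinsing clears only the medium, and depletion takes under a day in some diatoms but over two in others. Half the store could still be old, unlabeled nitrate. If I set labeled products against total nitrate loss, I would then halve every yield and invent a sink. Evidence on typical labeling is sparse, so I need my own value for each batch.

I will take at least three replicates after loading and rinsing, just as incubation begins. Repeated freezing and thawing will release the store, and I will subtract the nitrate carried in adhering water.

Each extract needs two measurements. One portion gives total nitrate. In another, I will remove existing nitrite, reduce nitrate to nitrite with cadmium, convert that to N₂ with sulfamic acid, and quantify the label by isotope ratio mass spectrometry. That gives me the number everything depends on, f = ¹⁵N-nitrate / total nitrate.

For each product, I then calculate:

Yield = gain in excess ¹⁵N / (f × loss of total stored nitrate).

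The gas term is excess ²⁹N₂ plus twice excess ³⁰N₂. I will carry the uncertainty in f into each yield, then add ammonium, nitrite, and gas. Only what remains deserves a discussion of leakage or assimilation. If bacteria are present, nitrite and gas could be major products, so both assays stay in.

This works only if f holds steady. I must either confirm that no outside nitrate is taken up or remeasure f along the way. Products should rise as the store falls, and recovery should not significantly exceed 100%.

For earlier runs, I will look for frozen starting material. Without it, I can offer only a lower bound based on the tracer's enrichment and yields across plausible f values, with unlabeled product as my first explanation for any gap.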